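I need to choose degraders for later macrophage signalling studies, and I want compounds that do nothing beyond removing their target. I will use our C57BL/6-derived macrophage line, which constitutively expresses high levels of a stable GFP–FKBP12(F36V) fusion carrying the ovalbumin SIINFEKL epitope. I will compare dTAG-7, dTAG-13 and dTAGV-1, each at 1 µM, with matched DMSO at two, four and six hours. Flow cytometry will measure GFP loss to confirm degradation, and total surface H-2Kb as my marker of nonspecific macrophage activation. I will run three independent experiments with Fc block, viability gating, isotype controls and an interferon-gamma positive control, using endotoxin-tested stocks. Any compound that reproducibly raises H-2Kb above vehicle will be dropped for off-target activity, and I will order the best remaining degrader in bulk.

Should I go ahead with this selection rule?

My target carries SIINFEKL, and SIINFEKL binds H-2Kb, so the activation marker sits directly downstream of the degradation I am asking for. The fusion is abundant and normally stable. A good degrader will send that accumulated pool through the proteasome within hours, releasing a burst of peptide for transport into the endoplasmic reticulum.

That matters because newly made H-2Kb molecules do not all reach the surface. Those that acquire a well-fitting peptide leave and persist, while empty or poorly loaded ones are retained or soon lost. My antibody counts the successful ones, whatever they carry. Supplying a strong binder could therefore raise total surface H-2Kb without any activation or new transcription. If peptide is not limiting in this line, SIINFEKL might simply displace other peptides and leave the total flat, so I am unsure of the size of the rise. Still, two to six hours suits a loading effect well, and is rather early for a full transcriptional increase.

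Endotoxin is covered by the tested stocks, and Fc block, isotypes and viability gating make sticky or dying cells an unlikely explanation. Matched DMSO covers the solvent. But none of these separates extra peptide from activation, and interferon gamma only shows that the marker can move. Three experiments would just reproduce the ambiguity. I could end up discarding the most effective degrader and buying the weakest, perhaps one that performs poorly at 1 µM.

Staining specifically for SIINFEKL bound to H-2Kb would show that presentation occurs, but it would not exclude activation happening alongside it. The cleaner distinction comes from removing the target. A rise caused by degrading the fusion should vanish in cells without it, while a direct off-target effect should remain.

I will not use the rule as written. I will rank the compounds by GFP loss in the fusion line and judge off-target activity in the matched parental line, at the same dose and times. Because flat H-2Kb over six hours is weak evidence that signalling is untouched, I will also measure the pathway readouts I intend to study in those parental cells. The bulk order goes to the best degrader that leaves them undisturbed.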